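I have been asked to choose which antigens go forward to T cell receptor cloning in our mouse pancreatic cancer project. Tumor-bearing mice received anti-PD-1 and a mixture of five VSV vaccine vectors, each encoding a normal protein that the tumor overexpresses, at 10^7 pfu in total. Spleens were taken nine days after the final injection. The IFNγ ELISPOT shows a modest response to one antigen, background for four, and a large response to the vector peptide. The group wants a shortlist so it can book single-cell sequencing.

My shortlist depends on whether those four negatives are real, and day 9 cannot tell me. That date suits the antiviral response. CD8 responses to an encoded self-antigen can keep growing between days 10 and 30, when I would expect contraction. Each vector also got only 2 × 10^6 pfu, which can delay detection further. I could discard our best source of receptors, so all five stay in until I have done the following.

1. I will set the deciding harvest about 30 days after the last dose, with a day 10 cohort for kinetics only. Our survival curves will tell me how early to treat so that controls last that long.
2. I will give each vector alone at 10^7 pfu.
3. Both dates need an irrelevant-antigen vector group, matched for total dose and anti-PD-1, and an antibody-only group. Blockade can expand antitumor cells by itself, and vector without tumor antigen can suppress them.
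4. I will test purified CD8 cells against our tumor, an unrelated tumor, candidate peptides, and the vector peptide. Late plates get the early density plus a lower one, in case wells become crowded.
5. I will calculate net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. A candidate qualifies if it exceeds vector controls from the same day and the response is specific to its antigen. Borderline but rising counts call for a later sample.
6. I will assign harvest dates beforehand and log deaths, since survivors tend to be stronger responders and inflate late averages.

Evidence for the delay comes from one antigen in one model, so day 30 is a starting point that my two cohorts will help check. Tumor control will need its own experiment. For now, I will ask the group to book sequencing after the late readout.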